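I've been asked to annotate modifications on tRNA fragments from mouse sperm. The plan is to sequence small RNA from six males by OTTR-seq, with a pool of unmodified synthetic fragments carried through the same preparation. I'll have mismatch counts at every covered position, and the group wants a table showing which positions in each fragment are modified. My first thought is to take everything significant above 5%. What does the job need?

In OTTR-seq of archaeal tRNA, G and C positions with no known modification are misread more than A and U positions, often at rates above 5%. The excess may be error intrinsic to those bases, or some of it may reflect modifications missing from the annotation. Mouse fragments needn't behave identically, but I can't take a flat 5% on trust. Significance won't protect me either, since any site sitting steadily above its test threshold gets a small p-value with enough reads.

First, I'll align to mature tRNA references, set aside precursor reads, and calculate misincorporation at each well-covered position.

Second, I'll group positions by reference base and find the 75th percentile of rates in each group. I'll test every site against its group's value with a beta model and adjust for multiple testing.

Third comes the check that decides my cutoffs. Among well-covered positions in the synthetic pool, I'll find the fraction that are significant and above 5%, separately for A, C, G and U. Every such pass is a false call. If all four backgrounds are comfortably under 5%, my original rule can stay. If G or C passes clearly more often than A and U, I'll try 10% for that base and see how many control positions still get through.

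Fourth, I'll assign tiers. Supposing both bases need raising, high confidence will mean adjusted p below 0.05 with a rate above 10% at G or C, or above 5% at A or U. Significant sites under those rates will be moderate-confidence candidates, since dropping them would lose real modifications along with false ones.

Everything else gets "not detected", as pseudouridine and other marks that barely affect the enzyme escape this assay.

I'll process the synthetic pool first and fix the four cutoffs before annotating any sperm fragment.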